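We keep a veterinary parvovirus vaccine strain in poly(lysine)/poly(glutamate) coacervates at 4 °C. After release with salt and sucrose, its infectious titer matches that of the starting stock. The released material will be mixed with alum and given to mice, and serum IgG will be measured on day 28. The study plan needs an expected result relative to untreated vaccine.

The usual forecast equates recovered infectivity with recovered immunogenicity, but cell entry says little about antibody induction.

1. Predict less IgG than with free virus, even without heating. Carried-over polypeptides may cover epitopes or compete for alum.
2. Budget no adjuvant bonus for poly(lysine), because interference is likelier here.
3. Pilot unheated released virus against free virus, matching antigen, alum and release solution, because evidence is thin and the mechanism unproven.
4. Divide the released group's geometric mean titer by the free group's and report a confidence interval, since no established fold loss exists.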